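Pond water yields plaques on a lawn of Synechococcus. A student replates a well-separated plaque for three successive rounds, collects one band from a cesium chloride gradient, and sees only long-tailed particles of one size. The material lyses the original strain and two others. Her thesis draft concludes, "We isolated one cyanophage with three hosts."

Plaques, bands and micrographs do not count genomes, and different phages with matching shapes can persist together throughout purification.

1. What can she claim now? She can say that the stock lyses three strains, possibly through different members.
2. What would justify "one cyanophage"? She should deeply sequence that stock's nuclease-treated particles, assemble de novo and check every viral contig. One genome must account for essentially all viral reads.
3. What if two genomes emerge? She should test new single-plaque lysates by PCR for each, then propagate and resequence those with one marker. Inseparable markers mean reporting co-occurring phages, an outcome of unknown frequency.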